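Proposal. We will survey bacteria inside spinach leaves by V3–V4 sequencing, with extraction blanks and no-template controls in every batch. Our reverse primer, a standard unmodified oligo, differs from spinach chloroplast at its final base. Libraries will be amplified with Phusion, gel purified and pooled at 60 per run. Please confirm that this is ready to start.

Review. Reagent contamination is the usual fear with sparse communities, but your blanks will reveal it. I am more interested in the fact that host exclusion hangs on one unpaired nucleotide. Enzymes built for accuracy tend to excise just such nucleotides, after which the excluded template is copied freely.

Phusion is one of them, so I suspect that chloroplast will return and crowd out the rarer bacteria, making the leaves look poorer in species than they are. Reports are mixed, including an unexplained exception in grapevine galls, so this needs testing in spinach.

One terminal mismatch can nearly abolish chloroplast reads, but it needs protection from proofreading. Please reorder the primer with a phosphorothioate bond joining the last two bases, or substitute non-proofreading Taq. Add a pilot of a few extracts against standard 341F/785R, tallying chloroplast, mitochondria and bacteria separately. Proceed only if chloroplast is nearly absent, and let the lowest bacterial fraction decide whether 60 libraries will fit.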